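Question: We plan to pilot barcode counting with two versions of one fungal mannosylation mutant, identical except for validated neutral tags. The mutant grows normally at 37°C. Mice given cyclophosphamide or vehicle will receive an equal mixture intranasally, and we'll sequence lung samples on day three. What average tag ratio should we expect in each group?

Best answer: Growth checked in just one easy setting catches my eye, because weaknesses can emerge only under working stresses. Dilute gels, for instance, look best in a stationary dish but break when shaken in organoid culture.

In mice, that stress can be the nightly rise towards 38°C, which can stop a mutant that thrives at 37°C. Cyclophosphamide can lower body temperature by about a degree, so apparent immune rescue may really be cooling.

However, both your strains carry the same mutation and share the same lungs. Temperature may change total recovery considerably, but it cannot favour either tag. Expect about half of each on average in both groups, with chance scatter between mice. Run the pilot as planned.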